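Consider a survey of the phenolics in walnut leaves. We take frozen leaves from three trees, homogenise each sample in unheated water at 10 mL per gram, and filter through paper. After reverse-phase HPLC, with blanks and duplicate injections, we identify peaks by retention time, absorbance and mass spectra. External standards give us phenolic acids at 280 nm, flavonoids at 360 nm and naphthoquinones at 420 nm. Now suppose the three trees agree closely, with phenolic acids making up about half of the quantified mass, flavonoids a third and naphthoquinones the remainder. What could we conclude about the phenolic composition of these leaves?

We could conclude that phenolic acids are the largest measured class in our water extracts, but we could not say that they are the largest in the leaves. The proportions would carry over only if water recovered all three classes about equally well, and that is unlikely. Phenolic acids such as the caffeoylquinic acids dissolve readily, whereas flavonol glycosides are less completely extracted, and their aglycones and juglone are poorly soluble in unheated water. Much of this less polar material can stay with the debris on the filter, inflating the phenolic acid share and perhaps hiding some compounds altogether.

The bias need not be extreme to change our ranking. If, for illustration, we recovered 80% of the phenolic acids and 40% of the flavonoids, the leaves would actually contain about a third more flavonoid than phenolic acid. Thawed tissue in water also retains active enzymes, which release juglone from its glucoside precursor and oxidise other phenolics, so the mixture can change while we prepare it.

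Close agreement among the trees cannot reveal these losses, because all three samples share them. Our blanks, duplicate injections and external standards likewise say nothing about what remained in the tissue.

To describe the leaves, we would extract frozen powder repeatedly with cold aqueous methanol, re-extract the residue with a less polar solvent, and check recovery with spiked standards from each class. Until then, we should report our figures as the composition of an aqueous extract.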